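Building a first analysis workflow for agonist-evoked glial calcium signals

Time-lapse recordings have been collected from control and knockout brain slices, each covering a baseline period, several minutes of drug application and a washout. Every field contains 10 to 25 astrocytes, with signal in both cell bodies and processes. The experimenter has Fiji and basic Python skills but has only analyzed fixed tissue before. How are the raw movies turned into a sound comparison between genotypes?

Convert each movie into ΔF/F traces, reduce those to a few measurements, and compare genotypes with the mouse as the replicate.

1. Blind the filenames and choose one primary outcome, such as mean ΔF/F during drug application.
2. Import with Bio-Formats, check frame intervals, and correct motion with StackReg or pystackreg. Exclude movies with substantial focus drift.
3. Draw separate soma and process regions in Fiji's ROI Manager. Use a structural channel or average projection, since selecting by activity misses nonresponders.
4. Export intensities with Multi Measure, including an unlabeled background region.
5. In Python, subtract background and calculate (F − F0)/F0, taking F0 from quiet baseline frames. Check whether F0 differs between genotypes, which could distort the comparison.
6. Extract mean, peak, latency and responding fraction using identical windows, allowing for perfusion delay. Three baseline standard deviations sustained for two seconds is a reasonable starting threshold.
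7. Average within slices, then mice. Compare mouse means with Welch's t test, reporting the difference and confidence interval. A mixed model with slices nested within mice suits unbalanced sampling better.

If process signals are brief or spread across regions, event detection with AQuA is preferable. Before batch processing, watch a few movies beside their traces, because movement at solution changes can mimic a response.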